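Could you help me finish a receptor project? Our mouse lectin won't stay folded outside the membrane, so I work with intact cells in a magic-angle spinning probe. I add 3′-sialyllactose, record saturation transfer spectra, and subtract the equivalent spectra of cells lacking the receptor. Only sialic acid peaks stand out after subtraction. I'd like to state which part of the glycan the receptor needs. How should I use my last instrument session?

Your peaks arise when a ligand picks up saturation from receptor protons within about 5 Å and carries it back into solution. Only its nonexchangeable protons report this reliably. Subtracting control cells removes background, but it cannot reveal hydroxyl contacts or untangle crowded resonances. Just as with soluble protein, galactose could be indispensable while its H1 and linkage H3 show nothing.

Spend the session changing the ligand.

1. Divide one batch of receptor cells, and one of control cells, into equal aliquots.
2. Test 3′-sialyllactose, 6′-sialyllactose and 2-O-methyl-α-Neu5Ac separately at 2 mM, keeping temperature, spinning rate and saturation time fixed.
3. Calculate (Ioff − Ion)/Ioff from the off- and on-resonance intensities of each resolved peak, and subtract the control value.
4. Compare the ligands. Three positives mean that sialic acid suffices. A response from 3′-sialyllactose alone suggests that the receptor also needs correctly linked galactose.

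Describe any blank as no detectable binding at 2 mM. Then check by competition, because a tight, slowly released ligand can also give a blank.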